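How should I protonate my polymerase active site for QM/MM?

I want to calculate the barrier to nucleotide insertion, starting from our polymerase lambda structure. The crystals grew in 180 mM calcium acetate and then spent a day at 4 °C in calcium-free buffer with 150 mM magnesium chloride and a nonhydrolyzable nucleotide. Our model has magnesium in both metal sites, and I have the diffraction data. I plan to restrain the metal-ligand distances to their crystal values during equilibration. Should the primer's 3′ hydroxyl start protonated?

Best answer: Settle the identity of the catalytic metal first, because it affects both that hydroxyl's acidity and your restraints. Site A can remain roughly three-quarters calcium after a day in concentrated magnesium, even when nucleotide-binding site B has exchanged completely. You could be forcing magnesium into calcium's geometry.

Return to the diffraction data and model site A as alternative ions, starting at 0.7 calcium and 0.3 magnesium. Refine their occupancies with the total capped at one and B-factors close to those of the ligating atoms. Treat site B separately, and confirm that other starting ratios converge.

Loosen the distance restraints as well. Magnesium-oxygen contacts are near 2.1 Å, whereas calcium and sodium both give 2.3-2.5 Å. Excess electron density or an anomalous peak distinguishes calcium from sodium.

The expected fraction rests on little evidence, so let your own data decide. If calcium dominates, use a verified magnesium structure, or substitute magnesium and relax the site without those crystal restraints. Then compare protonation states.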